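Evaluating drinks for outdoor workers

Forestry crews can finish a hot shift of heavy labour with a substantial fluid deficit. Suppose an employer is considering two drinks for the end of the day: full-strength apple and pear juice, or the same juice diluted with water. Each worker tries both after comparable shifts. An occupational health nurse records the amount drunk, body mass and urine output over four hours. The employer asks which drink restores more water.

Most people would begin by subtracting urine from intake and choosing the drink with the larger remainder. That assumes bowel losses are equal. These juices, however, contain fructose and sorbitol, which healthy people can absorb incompletely, and heavy exertion may worsen absorption. As with concentrated milk, unabsorbed carbohydrate holds water in the intestine. Water lost this way never reaches the kidneys, so a poorly absorbed drink can appear well retained.

Use the following procedure, giving particular care to the second step.

1. Find the water in each drink by subtracting solids from total mass. Add water from food and other drinks. Note carbohydrate per kilogram of body mass and which sugars supply it.
2. Measure stool after both drinks. Collect it apart from urine and weigh it, or weigh the worker before and after defecation with the bladder already empty. Describe its consistency.
3. Provide meals low in fermentable carbohydrate the day before. Take breath hydrogen and symptom readings at baseline and every 30 minutes for four hours or longer. An increase exceeding 10–20 ppm points to malabsorption, even without symptoms, but does not measure lost water. Enquire about later diarrhoea.
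4. Compute retained water = water consumed − urine − (stool mass × water fraction) − sweat and respiratory losses. Obtain the fraction by drying samples, or test values between 0.75 and 0.90.
5. Compare each worker's two results, counting no bowel movement as zero. Present them individually, since a few loose stools can dominate an average.
6. Check agreement with nude body mass change, plasma osmolality and plasma volume. Remember that unabsorbed fluid still registers on the scale.

Leave the ranking open if it depends on the fraction chosen. Without stool measurements, ask workers what they passed, report retention as a maximum, and state how much unrecorded loss would close the gap.

Direct evidence after exercise is limited, and the stronger juice need not perform worse. If water intake is matched and these checks show negligible stool loss and malabsorption, comparing urine is sufficient.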